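An immunologist would naturally assume that if macrophages move poorly, fewer will collect in a mouse's inflamed abdomen. But the count can be perfectly normal, possibly because the cells are slow to leave as well as slow to arrive. Whenever two opposing flows slacken together, the number between them may hardly change.

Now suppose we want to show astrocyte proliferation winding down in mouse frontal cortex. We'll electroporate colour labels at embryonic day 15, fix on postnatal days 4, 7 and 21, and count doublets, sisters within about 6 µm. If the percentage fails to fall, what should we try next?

Again we have one number sitting between two flows. Cells arrive in our count by dividing and leave by drifting apart. Slow both, and you could conclude that proliferation never declines.

In fact, you should expect about 20% in doublets at every one of those ages, even though division all but stops. Older sisters separate less, and many apparently settle side by side, so closeness doesn't tell you they're newborn. Measure the flows individually. For division, stain for the cell-cycle marker Ki67 at each age. For separation, label replicating DNA with EdU either 24 or 48 hours before fixation on days 4 and 7, and measure distances between EdU-positive sisters. Expect wider gaps after 48 hours, but markedly narrower ones on day 7.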